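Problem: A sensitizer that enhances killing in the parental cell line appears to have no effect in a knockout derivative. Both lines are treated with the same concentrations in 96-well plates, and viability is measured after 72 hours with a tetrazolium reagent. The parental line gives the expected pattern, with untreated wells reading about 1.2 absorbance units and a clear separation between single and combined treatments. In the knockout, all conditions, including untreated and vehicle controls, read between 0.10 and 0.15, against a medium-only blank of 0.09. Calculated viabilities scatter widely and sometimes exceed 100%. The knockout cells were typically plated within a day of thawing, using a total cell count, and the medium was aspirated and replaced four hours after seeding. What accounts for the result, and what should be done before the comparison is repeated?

The knockout wells contain almost no viable cells, so the sensitizer has not really been tested. Untreated wells are only 0.01 to 0.06 above blank, against about 1.1 for the parental line, and dividing by such a small number produces the scatter and values above 100%.

Most likely, the cells were lost at seeding. A total count soon after thawing includes dead cells, and the survivors attach slowly, so aspiration at four hours removes many of them. The knockout itself may also impair attachment or growth. Inspecting wells before and after the medium change, and again at 72 hours, will separate these. If wells are full of cells but still read low, poor dye reduction is responsible, and a DNA stain or cell count should replace the assay.

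Before repeating, culture both lines for two or three passages, until they are growing steadily and over 90% viable. Seed by trypan blue viable count, allow overnight attachment, and add drugs as concentrates without aspirating. Coat the plates for both lines if attachment remains poor.

Then run an untreated pilot with 1,000 to 16,000 cells per well, choosing for each line a density that stays subconfluent and reads about 0.8 to 1.2 at the endpoint. Repeat the comparison against each line's own vehicle control, with a time-zero plate to correct for different growth rates.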